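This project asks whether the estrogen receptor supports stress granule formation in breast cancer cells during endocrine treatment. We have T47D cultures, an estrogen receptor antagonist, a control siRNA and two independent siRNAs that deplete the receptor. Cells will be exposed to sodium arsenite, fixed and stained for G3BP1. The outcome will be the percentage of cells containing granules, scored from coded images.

**Dose selection.** Control-siRNA cells will receive antagonist or vehicle for 24 hours, followed by 0, 10, 20, 50 or 100 µM arsenite for 60 minutes. We will adopt the smallest concentration that yields distinct granules with antagonist and only background with vehicle. Antagonist alone must also leave background unchanged.

**Rationale.** Blocking a hormone pathway can sensitize cells to otherwise ineffective stress, which is where a receptor's supporting role shows. Conventional doses of 250–500 µM risk concealing it. A half-maximal dose determined in vehicle would also overshoot, because it ignores the lowered threshold.

**Primary contrast.** Under antagonist plus the selected dose, we will subtract the knockdown percentage from the control percentage separately at 30, 60 and 75 minutes. An early deficit that later closes with both siRNAs will be reported as a delay.

**Checks and limits.** High-dose wells will establish only that all groups can assemble granules. Immunoblots will check that G3BP1, YTHDF3, YB-1 and CAPRIN1 are unchanged. The starting numbers derive from limited prostate cell work, so fixation times will move if T47D controls respond faster or slower.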